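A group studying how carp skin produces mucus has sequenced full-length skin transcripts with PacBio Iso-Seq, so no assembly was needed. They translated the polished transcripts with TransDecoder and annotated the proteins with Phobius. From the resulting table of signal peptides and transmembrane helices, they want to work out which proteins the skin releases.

Full-length transcripts include 5′ untranslated sequence, and TransDecoder must still guess where translation begins. Where no in-frame stop intervenes, it can start too early. The added residues push a signal peptide inward, so Phobius can read its hydrophobic core as a transmembrane helix. The true start would then lie just before that helix, which gives the remedy. Before discarding a protein with an early helix and no signal peptide, delete everything before the nearest methionine upstream of the helix and rerun Phobius. Provisionally accept that start only if a signal peptide appears.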